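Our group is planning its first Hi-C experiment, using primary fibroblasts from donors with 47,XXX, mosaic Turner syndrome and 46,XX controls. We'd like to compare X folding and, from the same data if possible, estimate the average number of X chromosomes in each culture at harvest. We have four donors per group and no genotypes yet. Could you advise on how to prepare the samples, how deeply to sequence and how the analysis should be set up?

You can get both from the same libraries, although copy number will be approximate. First, get phased genotypes, ideally by long-read sequencing, and measure X inactivation skew with the androgen receptor methylation assay. Separating active from inactive X requires strongly skewed or clonal cultures. Otherwise you get an average map, in which changing proportions of inactive X can mimic altered folding. Karyotype too, since Turner mosaics can carry rearranged Xs.

Harvest at matched early passage and confluence, mixing groups across batches. Fix 1 to 2 million cells in 1 to 2% formaldehyde for 10 minutes and use in situ Hi-C, with two preparations per donor. Save DNA and cells for FISH from that same harvest, because mosaicism drifts in culture.

Check libraries with a shallow run, then aim for about 500 million 150 bp read pairs per donor for compartments and domains, or a billion or more for allele-specific maps.

Process with pairtools and cooler, correcting allelic mapping bias. Compare contact decay, compartments, insulation and the DXZ4 boundary at matched X contact counts, with donors as replicates. Use control-derived mixtures of active and inactive X maps, if available, to model dosage alone.

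For copy number, take the X to autosome ratio of unbalanced coverage, scaling controls to two. Count only interchromosomal pairs, because pairs within a chromosome can overcount the inactive X. This may not remove all bias in human cells and could miss low-level mosaicism, so confirm with ddPCR or FISH on 200 nuclei.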